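Until enough time has passed, a slow response cannot be told from a failed one.

Mice vaccinated with a viral vector carrying a tumour self-antigen may show little response to that antigen when antiviral immunity peaks. Weeks later the response can be clear, possibly because the few T cells that recognise it need time to multiply.

Bacteria stressed by overproducing fatty acids can go on forming colonies for days, probably because injured cells resume growth unevenly. An overnight count treats the stragglers as dead. In both cases, something faster has set the deadline.

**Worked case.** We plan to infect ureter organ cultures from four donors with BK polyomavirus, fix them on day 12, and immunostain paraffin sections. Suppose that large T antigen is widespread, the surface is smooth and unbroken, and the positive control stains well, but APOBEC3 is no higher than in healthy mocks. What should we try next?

This negative would rest on one date, which a slower process could simply have missed. Viral antigen resembles the antiviral peak or the first colonies, and stopping there would wrongly suggest that the tissue cannot respond.

In intact urothelium, APOBEC3 emerges with late cell damage, probably in part through interferon, and can be nearly absent even on day 14. Unlike plates, fixed pieces cannot go back into the incubator, so set up fresh infected and mock cultures and fix at about day 21. Confirm nuclear inclusions and extruding VP1-positive cells, then examine their virus-negative neighbours, where most APOBEC3 appears, at several levels.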